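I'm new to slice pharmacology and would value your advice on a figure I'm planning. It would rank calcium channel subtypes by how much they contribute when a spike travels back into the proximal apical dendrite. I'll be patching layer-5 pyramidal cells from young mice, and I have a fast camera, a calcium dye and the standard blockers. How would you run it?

Use that camera to look at the dendritic spike first, because subtraction only works if your drugs leave it as it was. In these dendrites, N-type block makes it broader and calcium rises. ML218 plus NNC 55-0396, for T-type, makes it smaller and calcium falls. Other groups get differing results in other settings, so see for yourself.

Load JPW1114 (0.2 mg/mL, 30 minutes), repatch without dye, and image your calcium site at 20 kHz. Take four-trial averages, pool them across cells aligned by peak, and compare height and width before and after each drug and vehicle.

Then retest N-type block (1 μM ω-conotoxin-GVIA), plus any blocker that raises calcium or widens the spike in the first 0.5 ms past the peak. Silence BK channels with local 1 μM iberiotoxin, take a new baseline, and add the blocker. A drop estimates influx under that broadened spike, while another rise suggests a different mechanism. This won't rescue the T-type number.

Claim approximate shares only for selective blockers that reduce calcium and spare the spike. Plot the others as drug-sensitive fractions, and drop the ranking.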